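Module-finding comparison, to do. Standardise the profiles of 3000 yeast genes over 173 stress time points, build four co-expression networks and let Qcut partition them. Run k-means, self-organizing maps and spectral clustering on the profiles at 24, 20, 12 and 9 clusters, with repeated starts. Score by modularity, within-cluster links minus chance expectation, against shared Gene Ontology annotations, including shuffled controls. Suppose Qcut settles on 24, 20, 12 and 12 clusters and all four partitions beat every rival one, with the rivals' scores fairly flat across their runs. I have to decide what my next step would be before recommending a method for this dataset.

It helps to follow one gene through this comparison. As its cell meets heat, oxidant or starvation, its transcript rises or falls over minutes, often with hundreds of others. Standardisation removes the amplitude and keeps that pattern. The rivals then place the gene using its whole profile, while Qcut places it by its network neighbours. Finally, it earns credit for landing beside genes with shared annotations. Every method starts from the same measurements, so any sampling delays are common to all.

One concern is that the gene is offered a number of groups largely chosen by Qcut, which might keep the rivals from their best settings. To reverse the ranking, a rival would need an untested peak high enough to close the gap. Yet you have covered 9 to 24 clusters, their scores are fairly flat, and even Qcut's worst partition beats their best. A sharp peak between those settings is unlikely. Much finer partitions are also unpromising, because modularity loses credit when large functional groups are split.

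The other concern is circularity, since Qcut optimises modularity. That would matter if you scored it on the co-expression links it had just partitioned. Here the scoring links come from Gene Ontology, which none of the methods saw, and chance expectation is subtracted. Broad groups such as ribosome biogenesis will weigh heavily, but they are real stress-responsive biology and are equally available to every method.

I would go ahead and recommend Qcut for this dataset, as giving the best agreement with functional annotation among the methods and settings tested. Your next step is to write up the scores against cluster number, alongside the shuffled baselines, and choose a partition, favouring the highest-scoring one. A wider sweep of cluster numbers is optional and need not delay the recommendation.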